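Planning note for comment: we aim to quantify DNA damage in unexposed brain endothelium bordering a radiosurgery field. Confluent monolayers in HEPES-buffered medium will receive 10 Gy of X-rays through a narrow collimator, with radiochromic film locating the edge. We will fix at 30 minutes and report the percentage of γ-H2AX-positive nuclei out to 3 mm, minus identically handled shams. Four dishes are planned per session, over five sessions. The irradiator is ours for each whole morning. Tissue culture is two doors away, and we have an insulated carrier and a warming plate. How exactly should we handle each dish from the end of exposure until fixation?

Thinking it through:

What could damage cells outside the field? Scattered radiation could, and so could signals from irradiated neighbors. The film locates the edge and helps show the dose tail. Biological signals can travel through cell junctions or through the medium, so handling could affect their reach.

Do I need an incubator for thirty minutes? Probably not. HEPES should hold the pH adequately, and a lid limits evaporation. Cooling would alter γ-H2AX formation and repair, but the warming plate covers that.

Is carrying the dish harmless, then? I doubt it. In still medium, a small molecule diffuses roughly one or two millimeters in half an hour. A protein travels less far. Those distances fall within the 3 mm being scored. Lifting and walking with a dish would mix the medium across much greater distances in seconds. That could dilute signals at the border and deliver them to distant cells. An insulated carrier does nothing to stop this.

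Would sham subtraction correct it? No, because shams have no irradiated cells releasing signals. I cannot say how much of the response will depend on soluble factors this early. Still, distortion is plausible, and avoiding it costs little. Four sequential dishes need about two hours of waiting, which fits the morning.

I would therefore leave each dish exactly where it was irradiated. Set it on the warming plate beforehand, with the medium at 37°C and the film already positioned. After exposure, keep it covered and untouched for thirty minutes. Do not move the stage, retrieve the film or change the medium. Then aspirate and add fixative promptly on the spot. Give shams the same stationary wait, and carry dishes away only once they are fixed.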